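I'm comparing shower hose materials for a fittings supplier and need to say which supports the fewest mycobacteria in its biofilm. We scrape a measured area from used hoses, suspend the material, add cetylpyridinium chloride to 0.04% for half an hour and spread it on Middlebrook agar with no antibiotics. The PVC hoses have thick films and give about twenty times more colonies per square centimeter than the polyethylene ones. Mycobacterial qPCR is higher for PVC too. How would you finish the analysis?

Your twentyfold difference may largely reflect other bacteria. The detergent kills only a portion of them, so a thick film can leave plates dominated by survivors while a thin one yields mainly mycobacteria. More biofilm can also mean more mycobacterial DNA, which is why qPCR cannot vouch for the colonies.

Give each hose its own correction:

Adjusted CFU/cm² = presumptive CFU/cm² × (mycobacterial isolates ÷ isolates analyzed).

To obtain it, choose at least one colony in ten at random and identify them by MALDI-TOF after bead beating, including a mycobacterial library and control strain. Sequence those without a match, and list failed subcultures separately. Keep picking where hits are rare, as none in n leaves room for roughly 3/n.

Also run heterotrophic counts on untreated suspensions to see which hoses are most at risk. Guide values for water won't transfer directly to biofilm, so compare these counts with your own fractions. Replate heavy suspensions at several dilutions, trying antibiotic medium with a recovery check.

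Compare materials on adjusted values, showing raw counts and isolate numbers. An overgrown hose with high qPCR remains unresolved, however low its adjusted count.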